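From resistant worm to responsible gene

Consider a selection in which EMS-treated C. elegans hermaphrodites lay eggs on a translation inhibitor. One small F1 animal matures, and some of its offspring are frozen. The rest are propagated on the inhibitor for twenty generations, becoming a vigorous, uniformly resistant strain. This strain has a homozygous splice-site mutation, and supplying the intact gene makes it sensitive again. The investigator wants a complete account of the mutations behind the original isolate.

Rescue explains the present strain, whose genotype may differ from its founder's. The founder had only one copy of the splice mutation. If that allele is recessive, something else helped, possibly a heterozygous loss of function in another member of the same complex.

Propagation can erase this helper. Once the splice mutation is homozygous and protects by itself, a partner with lethal or sterile homozygotes is only a burden. Unless selection or linkage maintains it, carriers fall to about 6% of fertile animals within five generations.

The decisive step is therefore to sequence the earliest unbackcrossed offspring beside the parent and retain heterozygous variants. Include essential genes and allele fractions well under one half. Narrow the candidates by mapping, then test each by RNAi in wild type on the inhibitor, treating negatives as inconclusive.

Next, recreate the splice allele. If its heterozygotes match the founder, dominance is sufficient explanation. If they fail, compare large numbers of double and single heterozygotes at the original dose, keeping the partner over a balancer. Evidence for partner loss is still slender, so rest the conclusion on these crosses.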